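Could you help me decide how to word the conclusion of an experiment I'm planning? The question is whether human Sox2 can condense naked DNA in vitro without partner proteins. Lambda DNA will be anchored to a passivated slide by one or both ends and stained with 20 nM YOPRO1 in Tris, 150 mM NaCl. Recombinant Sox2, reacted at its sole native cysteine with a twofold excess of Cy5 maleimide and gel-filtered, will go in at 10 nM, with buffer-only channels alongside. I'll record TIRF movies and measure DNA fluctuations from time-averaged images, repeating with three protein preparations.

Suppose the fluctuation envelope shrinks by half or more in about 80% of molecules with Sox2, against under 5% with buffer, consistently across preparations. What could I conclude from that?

Let's start with what the envelope measures, which is how freely the stained DNA moves. It narrows if Sox2 reels in slack, but also if Sox2 pins DNA to the slide, and buffer channels can't separate those. Without condensation, we'd see pinned strands frozen at their existing length with fairly even staining. With it, we'd see DNA gathering into bright, Cy5-positive foci, free ends retracting and doubly anchored strands straightening. Pinning 80% of molecules at 10 nM on a passivated surface seems unlikely, and our movies will show the difference.

Could the dyes supply the attraction? Cy5 can be sticky, but we have at most one per protein, outside the DNA-binding HMG box, with free dye removed. It would have to create strong cohesion at 10 nM in 150 mM salt, whereas Sox2 already has a DNA-bending domain and long disordered regions. A shifted threshold is more plausible, which an unlabelled channel would check. YOPRO1 is dilute and also present in the controls.

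So, with the expected foci in those movies, we can write: "Purified, Cy5-labelled human Sox2 at 10 nM is sufficient to condense tethered naked DNA in vitro without partner proteins." The mechanism, and what happens on chromatin, remain open.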